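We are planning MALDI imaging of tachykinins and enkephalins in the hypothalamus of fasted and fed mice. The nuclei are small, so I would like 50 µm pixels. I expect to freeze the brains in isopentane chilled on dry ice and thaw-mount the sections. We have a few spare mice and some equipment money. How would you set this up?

Use the spare mice to test heat stabilization on a borrowed instrument. In rat brain, −20 °C isopentane and thaw-mounting leave many intact peptides at a half to a sixth of their signal after heating. If peptidases are responsible, as seems likely, expect losses in your mice too, since even deep cold only suspends enzymes.

Split a fresh brain at the midline. Heat one hemisphere to 95 °C in the stabilizer and then freeze it. Freeze the other your usual way, starting both treatments at the same delay after decapitation.

Mount sections of both on one slide, spray on an isotope-labeled peptide standard, apply matrix and image at 50 µm. After normalizing to the standard, compare parents with their fragments in matching regions. Dynorphin A(1–8) and A(2–8) make a useful pair.

Inspect the nuclei closely. Heating can produce slight compression, drying and small voids, and damage tolerable at 150 µm takes up more of your smaller pixels.

Spend the money and switch to heating if parents rise, fragments fall and the nuclei remain well resolved.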